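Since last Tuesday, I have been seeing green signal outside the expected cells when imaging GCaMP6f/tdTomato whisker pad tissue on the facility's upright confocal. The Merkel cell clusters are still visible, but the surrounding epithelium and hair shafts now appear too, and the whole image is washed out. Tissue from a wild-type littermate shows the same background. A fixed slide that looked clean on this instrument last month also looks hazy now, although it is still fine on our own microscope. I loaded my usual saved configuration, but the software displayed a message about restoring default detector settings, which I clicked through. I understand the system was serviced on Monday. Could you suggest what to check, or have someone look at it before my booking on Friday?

The likeliest cause is that the service reset the detector settings, so your saved configuration no longer loads as it did. Hair shafts and keratinized epithelium are naturally autofluorescent, and higher gain or a wider detection window will bring them out. Your wild-type tissue and fixed slide together point to the instrument, so there is no reason to change your mice or preparation.

The quickest check is to open last month's image of that slide and compare its metadata with a new one. Look first at the green emission window, which should be roughly 500 to 550 nm with 488 nm excitation, then at gain, offset and detector mode. Next check that the pinhole is near 1 Airy unit, since an open pinhole would explain the haze. Confirm that the channels are still acquired sequentially, that no extra laser such as 405 nm is on, and that the display isn't autoscaling. Enter the old values by hand, because reloading the configuration may restore the defaults again, then reimage the slide and save under a new name.

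If the settings match and it is still hazy, clean the objective, check its immersion medium and any correction collar, and try a second objective. Haze with only one points to that lens. Haze with both suggests pinhole alignment, a filter or dichroic change, or altered laser output, which facility staff or the service engineer should handle.

I would ask the facility manager today for 20 minutes on the system before Friday. Send the before and after files, mention the message, and request the service report. Bring the slide and some wild-type tissue, and go ahead with the booking once the slide matches its old image. Otherwise, move to another instrument before preparing live tissue. Keep the data collected since Tuesday separate, as added background lowers ΔF/F, and recheck your baseline brightness even after the fix because servicing can change the laser power delivered.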